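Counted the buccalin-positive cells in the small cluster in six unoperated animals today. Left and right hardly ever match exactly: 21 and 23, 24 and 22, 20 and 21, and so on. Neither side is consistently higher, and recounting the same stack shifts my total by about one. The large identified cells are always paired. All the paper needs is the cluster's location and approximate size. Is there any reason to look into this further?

No. Differences of one or two cells are close to your recounting error, and neither side is consistently higher. Clusters of small neurons also commonly vary a little in number, even when the large identified cells are reliably paired.

Six animals are enough for this description. Give the location and say that the cluster contains approximately 20 to 24 buccalin-immunoreactive cells per side, adjusting that range to cover your full counts. Note in the methods that recounts differed by about one cell, choose a representative image with a clear landmark, and carry on with the paper.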